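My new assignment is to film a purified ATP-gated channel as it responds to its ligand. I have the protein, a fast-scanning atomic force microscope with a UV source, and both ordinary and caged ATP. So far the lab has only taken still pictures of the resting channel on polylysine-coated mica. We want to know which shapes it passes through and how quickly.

The surface is my biggest decision. Reusing polylysine is tempting, but it can make a channel that responds in seconds take minutes and need much more ligand. It may pin the subunits or soak up ATP. I want the weakest attachment I can still image, and I will win back detail by averaging.

First, I will cleave mica, leave it uncoated, and cover it with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.

Second, I will rinse into 25 mM Tris-HCl, pH 7.4, with 137 mM NaCl and 2.7 mM KCl. Calcium stays out because it can suppress the wider lobe separation in P2X4.

Third, I will adsorb the protein for about half an hour and rinse gently, adjusting dilution until each field holds at least ten separate particles.

Fourth, I will add 200 µM caged ATP, shielded from light. I must calibrate photolysis to know how much is released.

Fifth, I will take a baseline and uncage while scanning at two frames per second, speeding up only if noise allows.

Sixth, I will find the moving particles in each frame, align their orientations, and average about ten per time point. I will inspect individuals and unsymmetrized averages too, since forcing symmetry or picking only lobed particles could exaggerate the change. Lobes of one receptor should travel together.

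My controls will be UV without caged ATP, reversal on washout, and channels in a supported bilayer. The bilayer is also my fallback if the protein detaches or needs lipids.

The evidence comes from P2X4 and does not separate the surface from pH and ATP delivery, or establish what KCl itself adds. I will therefore compare surfaces under matched conditions. Even if the lobes spread, I cannot call that pore dilation from these images alone.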